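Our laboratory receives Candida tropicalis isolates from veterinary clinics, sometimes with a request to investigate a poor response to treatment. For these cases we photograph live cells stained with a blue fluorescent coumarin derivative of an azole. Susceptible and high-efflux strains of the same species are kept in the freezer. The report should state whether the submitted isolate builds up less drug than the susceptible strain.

1. Try both controls in YPAD, PBS and PBS with 2% glucose. Rhodamine-style buffer loading can leave susceptible C. albicans dark, imitating resistance. Expect to need YPAD, but verify it, because the evidence is limited and comes from that species.
2. Shake a 1:50 dilution of overnight culture in YPAD for two hours at 30 °C. Visible labeling probably depends on growth.
3. Add probe to that culture, initially 1 µM for two hours, and only then wash and mount in PBS. Use the least that labels clearly, to avoid saturation.
4. Sample over time, preferably beside the weaker enantiomer, and compare before their signals part. The active drug can accelerate its own uptake, probably by permeabilizing cells. Choose the weaker form for localization past two hours.
5. Take cell mean minus background mean per image, and average independent experiments to reduce daily variation.
6. Reject runs with a dark susceptible control, since loading may have failed. Compare only within C. tropicalis, as species baselines differ.
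7. Report minimum inhibitory concentrations and glucose-driven rhodamine loss from starved cells too, because dimness proves neither resistance nor efflux.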